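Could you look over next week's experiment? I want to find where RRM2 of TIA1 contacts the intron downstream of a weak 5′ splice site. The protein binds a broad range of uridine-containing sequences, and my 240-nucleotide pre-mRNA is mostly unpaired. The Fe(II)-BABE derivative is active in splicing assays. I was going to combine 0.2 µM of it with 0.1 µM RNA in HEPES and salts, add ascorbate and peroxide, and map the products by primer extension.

Your buffer-only design leaves TIA1 free to cut at many minor sites, potentially obscuring the one you want. Add splicing-competent nuclear extract to 9%, along with 1 mM ATP and 20 mM creatine phosphate. It will scavenge some radicals, but its proteins probably shield those minor sites. Increase TIA1 to 0.9 and 1.2 µM, as 0.2 µM may be inadequate against competitors. This advice rests on a single system, so retain a buffer-only series. Give each series its own mock-conjugated cysteine-free control and pursue the one with consistently larger band-to-control ratios.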